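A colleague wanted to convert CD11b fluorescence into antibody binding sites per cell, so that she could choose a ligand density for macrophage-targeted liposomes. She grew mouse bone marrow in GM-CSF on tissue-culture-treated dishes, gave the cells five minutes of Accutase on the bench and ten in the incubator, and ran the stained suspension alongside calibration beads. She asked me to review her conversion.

Her estimate risks being too low, however good the calibration. Warm Accutase reduces CD11b staining on these macrophages, probably by proteolysis, and beads cannot account for sites lost before staining. She should harvest new dishes with ten timed minutes of room-temperature Accutase, collect the loose cells into cold medium with 10% serum, then gently scrape off the rest and pool them. Stubborn attachment is no reason to add heat or time. Because the supporting evidence is limited, she should confirm that staining matches an enzyme-free EDTA harvest before designing the liposomes.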